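A neurophysiologist naturally assumes that blocking a calcium channel subtracts just that channel's calcium. But block N-type channels in certain cortical dendrites, and calcium entry rises. Those channels activate potassium channels that end the voltage spike, so the spike widens and other routes admit more calcium.

Microbiologists meet a similar surprise with aminooxyacetate. It is meant to stop an enzyme that makes hydrogen sulfide, yet cultures can release more gas, probably because it also inhibits related enzymes that consume sulfide. In both cases, the subtraction contains a second process.

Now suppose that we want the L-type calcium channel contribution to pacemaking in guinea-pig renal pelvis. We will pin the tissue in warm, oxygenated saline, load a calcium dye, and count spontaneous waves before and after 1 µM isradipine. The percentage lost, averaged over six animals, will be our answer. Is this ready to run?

Again, one blocker is doing all the identifying, and anything else it touches will enter the total. Isradipine reaches T-type channels much as aminooxyacetate probably reaches those related enzymes. But T-type channels are likely to help the waves, so here we should suspect an overestimate.

Mouse pelvis gives us reason to check. There, 1 µM isradipine eliminates detectable waves, while the same concentration of nicardipine leaves frequency and propagation intact. The first may involve T-type block, and the second may reflect Cav1.3, an L-type channel less sensitive to these dihydropyridines. Neither account is proven.

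So revise the plan. Give separate preparations isradipine, nicardipine, the selective T-type blocker TTA-A2 or vehicle. Climb tenfold from 1 nM to 10 µM, and look for submicromolar suppression by both dihydropyridines before claiming L-type dependence.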